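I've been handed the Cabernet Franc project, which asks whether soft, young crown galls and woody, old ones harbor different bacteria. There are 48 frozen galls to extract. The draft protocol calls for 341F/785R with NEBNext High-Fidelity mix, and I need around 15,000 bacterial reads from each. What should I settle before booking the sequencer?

Reads come from whatever the primers copy, and in galls that is overwhelmingly chloroplast, plus some mitochondrial DNA. I'll therefore replace 785R with a primer that mismatches chloroplast at its last 3′ base, confirming the position by alignment. That nearly abolishes chloroplast reads in this tissue, although I'll still pay for mitochondria.

My mix proofreads, and proofreading can remove the mismatch. Oddly, the grapevine suppression is known only with this mix and a seemingly unprotected primer. I won't lean on something unexplained, so I'll order one phosphorothioate bond between the last two bases. It works on other templates, even if its value here is unproven.

After checking SILVA coverage, I'll use 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Labs don't all get the same outcome, so three extracts and a blank go through both primer pairs first. If chloroplast collapses, I'll divide 15,000 by my lowest bacterial fraction and book that many usable reads per gall.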